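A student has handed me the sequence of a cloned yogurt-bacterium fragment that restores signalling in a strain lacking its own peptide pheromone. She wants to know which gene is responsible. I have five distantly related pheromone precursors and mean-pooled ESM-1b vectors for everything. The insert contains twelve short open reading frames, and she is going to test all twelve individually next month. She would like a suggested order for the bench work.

Would cosine hide anything here? It can when a divergent peptide competes with a whole genome's reading frames for a few shortlist places, and then I would use Manhattan distance on raw vectors. But I have twelve candidates, and every one gets tested, so nothing can fall off the list. I will calculate q·x / (‖q‖‖x‖) for each precursor q and candidate x, then order the candidates by their best score. Other groups' experience with these metrics is mixed, so I will check my ordering against her assays.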